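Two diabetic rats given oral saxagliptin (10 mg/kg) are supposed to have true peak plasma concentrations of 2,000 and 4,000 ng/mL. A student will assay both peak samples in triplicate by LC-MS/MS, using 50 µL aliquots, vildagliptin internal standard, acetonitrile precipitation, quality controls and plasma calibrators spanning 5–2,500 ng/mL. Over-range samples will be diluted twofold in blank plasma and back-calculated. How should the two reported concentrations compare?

Only the higher sample needs dilution, so a wrong ratio despite acceptable undiluted controls would point first to that step. A twofold dilution brings 4,000 ng/mL to 2,000 ng/mL, inside the calibration range and at the same level as the other sample. Any curve bias therefore largely cancels. Pipetting equal volumes of about 50 µL typically adds an error of only a few percent, whereas erasing the difference would take a gross mistake, such as omitting the dilution factor.

Dilution also replaces half the diabetic plasma with blank plasma, which could change ion suppression in a way the controls would miss. However, the matrix remains rat plasma, and the chemically similar internal standard, added after dilution, should compensate for much of the change. A residual difference large enough to obscure a twofold gap is unlikely.

The reported concentrations should be about 2,000 and 4,000 ng/mL, each within roughly 10–15%, giving a ratio close to two. The diluted sample should read about 2,000 ng/mL before multiplication by two.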